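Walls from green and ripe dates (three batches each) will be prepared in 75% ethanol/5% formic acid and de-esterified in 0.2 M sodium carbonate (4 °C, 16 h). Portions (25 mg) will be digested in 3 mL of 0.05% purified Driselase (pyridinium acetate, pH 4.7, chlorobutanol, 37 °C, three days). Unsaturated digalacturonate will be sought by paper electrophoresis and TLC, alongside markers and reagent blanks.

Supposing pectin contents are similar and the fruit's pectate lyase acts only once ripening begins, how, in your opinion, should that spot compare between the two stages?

The spot reports cleavage in the fruit only if your processing neither creates nor destroys the unsaturated ends. Driselase is a fungal enzyme mixture, so it is fair to ask whether it contributes a lyase of its own. However, pectate lyases generally need calcium and alkaline conditions, while pectin lyases, which tolerate acid, need the methyl esters you will have removed. At pH 4.7, Driselase's hydrolases should overwhelmingly win the competition for substrate. To obscure your comparison, a contaminant would have to make about as many cuts as ripening does, which is unlikely. Reagent blanks contain no pectin and cannot reveal this, but the green walls would, and a polygalacturonate digest would identify the source.

The carbonate could also create unsaturated ends, because alkali promotes β-elimination of methyl-esterified pectin. That would be awkward if the green pectin were more highly esterified. At 4 °C, though, ester hydrolysis is strongly favoured and removes the very groups that make elimination easy, so I would expect a trace at most.

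Loss of real product is the remaining possibility. The acidic ethanol could extract very small fragments, but pectin with occasional cuts stays insoluble, and the acid also stops the fruit's lyase acting during homogenisation. Carbonate does dissolve pectin, especially from ripe fruit, so neutralise and precipitate with ethanol before discarding any liquid. Chlorobutanol limits microbial consumption of the products, and pyridinium acetate is mild and evaporates before separation. Neither should harm the double bond.

I would expect a clear unsaturated digalacturonate spot from ripe dates, with little or none from green dates and none in the reagent blanks. Driselase releases the lyase-generated ends as that disaccharide, which should run with your marker, while converting most of the remaining homogalacturonan to galacturonic acid. That much stronger monomer spot should be similar at both stages.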